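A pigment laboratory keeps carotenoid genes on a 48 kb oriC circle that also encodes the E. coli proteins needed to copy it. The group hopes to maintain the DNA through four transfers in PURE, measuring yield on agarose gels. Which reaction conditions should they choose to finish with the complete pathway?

Consider how each lane arises. Intact circles supply proteins to every origin in the mixture, so any shorter circle retaining oriC gets copied, and faster.

Let R be the ratio of short to intact circles, a their relative amplification advantage, and b the contribution of newly formed ones. Approximately,

R(next) = aR + b.

Treating b as fixed makes compartments look essential. But starting from R = 0, four rounds give R = b(1 + a + a² + a³). Everything scales with formation, which probably occurs through breakage and religation. Lowering b can therefore suffice, and crowding may lower it by stabilizing DNA or proteins.

So begin with clean template at 50 pM, and include 8% (w/v) dextran 200,000 on both sides of the dialysis membrane throughout. After each nine-hour incubation at 37°C, dilute by the ratio of full-length supercoiled output to input. Late lanes should resemble early ones.

The mechanism is unproven, so run all four transfers without dextran too, and sequence the endpoint. The equation also shows the limits: existing short circles still multiply, and long series may need compartments.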